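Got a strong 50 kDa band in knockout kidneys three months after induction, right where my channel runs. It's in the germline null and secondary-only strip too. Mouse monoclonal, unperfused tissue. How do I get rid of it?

That band is almost certainly endogenous mouse IgG heavy chain. Unperfused kidney contains plenty of immunoglobulin, and your anti-mouse secondary detects its reduced heavy chain at 50 kDa. The secondary-only strip shows that the signal doesn't need your primary, and the germline null shows that it isn't residual channel.

The easiest fix for your existing lysates is a light-chain-specific anti-mouse secondary, starting around 1:10,000. It will detect your primary and the endogenous light chain at 25 kDa, leaving 50 kDa clear. Check that it matches your monoclonal's light chain, which is usually kappa. Use a fresh blot, since stripping can leave old secondary behind. If you also need the 25 kDa region, choose a secondary that prefers native IgG, such as TrueBlot. That requires thoroughly reduced and denatured samples, which can be awkward if your channel aggregates on boiling.

On the next gel, run wild type, induced knockout and germline null, with a duplicate set for secondary only. You want a band in wild type, nothing at 50 kDa in the null, and a secondary-only blot that is clear at that size. Any band left in the induced knockout can then be read as residual channel. If the null still has a band only when primary is present, the monoclonal also cross-reacts with something, and you'll need another antibody.

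Should IgG remain troublesome, conjugate the primary directly to HRP or a fluorophore, accepting some loss of sensitivity. The antibody should be free of BSA and in a buffer compatible with the labeling kit. A knockout-validated rabbit primary with a secondary cross-adsorbed against mouse IgG is equally good, if one exists.

For future harvests, perfuse through the left ventricle with 10 to 20 mL of cold PBS until the kidneys blanch. This removes most of the IgG, but some remains in the interstitium, so keep using the new secondary.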